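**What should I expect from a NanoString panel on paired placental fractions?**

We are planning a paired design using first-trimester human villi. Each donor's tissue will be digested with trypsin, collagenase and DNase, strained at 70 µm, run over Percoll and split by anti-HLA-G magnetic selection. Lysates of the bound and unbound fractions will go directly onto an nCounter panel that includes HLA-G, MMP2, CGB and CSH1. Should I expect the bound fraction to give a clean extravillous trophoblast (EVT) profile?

**Best answer:** Most people would first check that HLA-G counts are higher in the bound fraction, then treat its whole profile as EVT expression. That shows enrichment, but it does not tell you what else is in the tube.

This kind of preparation can recover syncytiotrophoblast fragments along with EVTs, even after the strainer and gradient. Weak antibody binding might explain it, or the fragments might simply stick or become trapped. They are rich in CGB transcripts, and an nCounter counts those just as it counts EVT transcripts. Pairing by donor does not remove them.

Expect high HLA-G and MMP2, then, possibly with CGB that belongs to syncytium. The extent of carryover isn't established, so measure yours.

1. Before adding lysis buffer, stain some of the bound fraction with Hoechst. This matters most, because lysis destroys the visible evidence.
2. Examine about 600 objects. Fragments in the digest are roughly 25–80 µm across with 5–15 nuclei, whereas EVTs are smaller and have one nucleus. Look for individual cell outlines to recognize clumps.
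3. If you see no fragments, they are below about 0.5%. Proceed and spot-check later preparations, staying cautious about very abundant syncytial transcripts.
4. If you see some, collect mononucleated cells with a pipette under the microscope. Confirm high HLA-G and MMP2, then compare their normalized CGB with whole eluate by qPCR. Much higher CGB in the eluate indicates that fragments affect the result.
5. Where they do, separate by size. Picking works for small numbers, though its completeness, EVT loss and practicality in bulk are unknown. With too many fragments to pick, try a strainer of about 20 µm first, and recount both fragments and EVTs afterwards.

CSH1 cannot replace these checks, because EVTs can express it themselves. Put the microscope step between elution and lysis, and let it and the CGB comparison decide whether you add separation.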